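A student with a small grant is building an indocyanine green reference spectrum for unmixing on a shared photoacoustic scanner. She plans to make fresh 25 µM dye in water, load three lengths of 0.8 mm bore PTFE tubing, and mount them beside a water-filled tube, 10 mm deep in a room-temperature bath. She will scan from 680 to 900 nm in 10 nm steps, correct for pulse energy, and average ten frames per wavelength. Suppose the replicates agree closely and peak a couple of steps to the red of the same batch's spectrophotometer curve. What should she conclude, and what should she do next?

Close agreement shows that the shift is reproducible, but all three tubes share a material, a solution and a laser. A peak near 800 nm, against roughly 780 nm in the cuvette, need not belong to the dissolved dye.

Ten millimetres of water absorbs too little here to move the peak by 20 nm. Attenuation within the tube would mainly flatten it, and bleaching during an ascending scan would favour shorter wavelengths. Dimers absorb near 700 nm, while J-aggregates would add a band near 890 nm and are unlikely in fresh 25 µM solution. An error in the laser's wavelength calibration remains possible, since pulse energy correction would not remove it.

The dye may also have left the water. Indocyanine green is amphiphilic, and a narrow PTFE tube offers much more hydrophobic surface per volume than a cuvette. Dye bound to such a surface can absorb further to the red, much as it does on albumin. It could also contribute disproportionately to the signal, because room-temperature water converts heat into pressure poorly, whereas the heated polymer expands more readily. The scanner may not resolve wall from lumen, and the water-filled control, never having met dye, cannot reveal a coating. This explanation fits the direction of the shift, although its size is uncertain.

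She should withhold the curve as a reference for now, flush one used dye tube gently with water, and rescan it, water-filled and in the same position, beside the untouched control. A persisting red-shifted signal would implicate bound dye, and she should then record the reference in a hydrophilic holder, such as a thin-walled glass capillary. A clean tube would weaken that explanation without excluding loosely bound dye, and she should then have the facility verify the laser's output wavelengths before she buys anything.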